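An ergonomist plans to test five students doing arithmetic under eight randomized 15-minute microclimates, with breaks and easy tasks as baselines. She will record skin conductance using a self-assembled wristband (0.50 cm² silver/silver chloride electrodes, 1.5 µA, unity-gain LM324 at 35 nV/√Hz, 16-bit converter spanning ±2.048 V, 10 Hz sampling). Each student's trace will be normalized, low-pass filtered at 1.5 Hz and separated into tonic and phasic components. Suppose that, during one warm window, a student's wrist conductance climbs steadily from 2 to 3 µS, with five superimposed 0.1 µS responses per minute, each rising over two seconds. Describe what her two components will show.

With a constant current, the wristband measures a voltage equal to current divided by conductance. At 1.5 µA, the climb from 2 to 3 µS lowers that voltage from 0.75 to 0.50 V, comfortably within range. Each 0.1 µS response produces a dip of about 36 mV initially and 16 mV by the end.

Could inexpensive components blur this? One converter step is 62.5 µV, so even the smallest response spans about 260 steps, while amplifier noise is at most a few microvolts. Silver/silver chloride drift, roughly a few millivolts, is slow and tiny beside the 250 mV ramp. Sampling at 10 Hz gives 20 points per rise, and the 1.5 Hz filter passes a two-second rise almost unchanged.

Her tonic component will therefore show a smooth climb equivalent to 1 µS over the window, about 0.067 µS per minute. Her phasic component will show about 75 distinct peaks on a flat baseline, five per minute, each equivalent to about 0.1 µS. Normalization changes the units but preserves both shapes.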